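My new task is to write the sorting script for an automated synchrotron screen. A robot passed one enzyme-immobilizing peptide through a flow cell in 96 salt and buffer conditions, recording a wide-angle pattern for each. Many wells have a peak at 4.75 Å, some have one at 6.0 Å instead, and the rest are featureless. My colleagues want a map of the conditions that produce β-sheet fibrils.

I cannot score the 4.75 Å peak as a simple yes or no, because differently packed β-sheet fibrils can lack it. I will label the 6.0 Å wells "changed packing, sheets possible" and leave featureless wells unassigned. That spacing might be sheet stacking, even below 8–12 Å, though only aligned diffraction could test it. For representative wells, I will request infrared spectra in D₂O, free of trifluoroacetate and matched in composition and age. A strong, narrow band near 1620 cm⁻¹ plus fibrils in cryo-EM will put a condition on the map.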